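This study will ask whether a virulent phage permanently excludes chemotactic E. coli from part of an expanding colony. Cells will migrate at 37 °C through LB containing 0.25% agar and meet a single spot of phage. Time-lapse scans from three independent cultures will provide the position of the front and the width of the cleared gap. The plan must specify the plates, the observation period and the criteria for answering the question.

In rich soft agar, a widening lysis sector typically closes again, while a narrow infection keeps moving with the front. Because closure can need about 30 hours, a center-inoculated 9-cm plate can end while exclusion still looks permanent.

We will therefore use 24-cm plates containing 200 ml. Each will receive 1 μl of culture near a corner and 1 μl of phage about 2 cm ahead. Doses will span a few to at least 10,000 plaque-forming units, as low doses can miss transport, and controls will receive none. Mineral oil will follow after 1 hour. Scans will run at 300 dpi every 10 minutes for 48 hours.

The primary outcome will be gap width as a function of front travel. Trail tips will be assayed for phage.

Continued widening will be reported for the observed distance only. A trail that terminates will prompt further doses and resistance testing of front cells before any claim of escape. If the gap contracts to a persistent trail with a phage-positive tip, we will conclude that exclusion was transient.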